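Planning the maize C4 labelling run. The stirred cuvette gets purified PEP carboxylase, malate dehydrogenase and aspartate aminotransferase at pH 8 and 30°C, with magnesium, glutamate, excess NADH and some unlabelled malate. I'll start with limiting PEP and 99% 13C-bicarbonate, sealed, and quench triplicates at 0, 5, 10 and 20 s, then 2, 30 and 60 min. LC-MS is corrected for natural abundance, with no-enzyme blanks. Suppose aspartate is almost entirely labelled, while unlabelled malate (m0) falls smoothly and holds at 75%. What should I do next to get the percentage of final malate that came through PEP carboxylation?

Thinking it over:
If m0 holds at 75%, a quarter of my malate carries label, so I need to know whether carrying label means having come through carboxylation. Each turnover puts one bicarbonate carbon into oxaloacetate, and reduction retains it. Even contaminating fumarase would only move that carbon between the two carboxyl positions, leaving the mass unchanged.

My more serious concern is reversibility. Malate dehydrogenase could oxidize the starting malate, and the aminotransferase could then trade those skeletons with aspartate. At pH 8, though, the equilibrium favours malate by roughly ten thousand to one at equal NAD and NADH, and excess NADH suppresses the return further. Aspartate also tells me directly what happened. Extensive exchange would pull it toward the same 25% labelling as malate, yet it is almost entirely labelled. Very little starting malate can have ended up there, and any labelled aspartate that later drains into malate still originated in carboxylation.

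Unlabelled bicarbonate could hide some new product in m0. Air-equilibrated buffer at this pH can hold around half a millimolar, which would matter with a small tracer addition. But that dilution would appear in aspartate too. If the true enrichment were 95% instead of 99%, my answer would move from 25.3% to 26.3%, about one percentage point. Carbon isotope discrimination would shift it by less still.

Could the plateau mean that an enzyme died? Exhaustion of the limiting PEP is the natural explanation for a smooth fall that levels off, and an early stop would not alter the interpretation anyway. I am asking where the malate present at the end came from, which requires neither complete conversion nor knowledge of how much carbon went to aspartate.

So the next step is just the arithmetic. I'll take one minus the corrected plateau m0, divide by 0.99, and report the spread across triplicates. About 25% of the final malate came through PEP carboxylation, and I'm confident enough in that to run nothing further.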